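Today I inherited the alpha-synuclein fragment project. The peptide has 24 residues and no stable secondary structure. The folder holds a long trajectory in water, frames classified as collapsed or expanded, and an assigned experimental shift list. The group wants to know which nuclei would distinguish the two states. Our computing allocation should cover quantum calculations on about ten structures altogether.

Ten structures means five per state, which makes solvent my biggest decision. My instinct is to keep nearby waters to get the amide protons right. But every frame would carry its own frozen arrangement, adding scatter that could wipe out most of the separation. I can tolerate a steady offset because I am subtracting states. I will use a continuum alone.

1. I will pick a representative frame for each state and its four nearest matches, within about 2 Å RMSD.
2. I will relax each peptide with PM7 in a frozen first water shell to hold its shape, then discard the waters.
3. I will run UCBShift-X, SPARTA+ and PPM first. They cover fewer nuclei but may well separate the states better than DFT.
4. I will compute GIAO shieldings with ωB97X-D3/cc-pVDZ and COSMO at ε = 78.4. Trying other functionals is unlikely to improve discrimination, and vacuum risks convergence failures. If the peptide is too big, each residue gets a capped fragment containing all residues within 4 Å.
5. I will convert with δ = σ(reference) − σ + δ(reference).
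6. I will calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], using standard deviations within states. I need S above 3.29, meaning under 10% overlap for equally wide Gaussians. Three standard errors would admit anything above roughly 1.9.
7. I will screen everything, since atom type won't identify the winners and φ changes are only a weak hint.

Most nuclei will probably fail, so I will inspect numerators and denominators to see why, and favor sites that several methods flag. Amides trading water for an internal hydrogen bond need caution because their errors may not cancel. The experimental list averages the whole ensemble, so it serves only to reveal offsets.

Support for dropping waters is narrow and other groups' findings are mixed. I will repeat a few fragments with their shells and compare S, remembering that cleaner separation does not prove greater accuracy.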